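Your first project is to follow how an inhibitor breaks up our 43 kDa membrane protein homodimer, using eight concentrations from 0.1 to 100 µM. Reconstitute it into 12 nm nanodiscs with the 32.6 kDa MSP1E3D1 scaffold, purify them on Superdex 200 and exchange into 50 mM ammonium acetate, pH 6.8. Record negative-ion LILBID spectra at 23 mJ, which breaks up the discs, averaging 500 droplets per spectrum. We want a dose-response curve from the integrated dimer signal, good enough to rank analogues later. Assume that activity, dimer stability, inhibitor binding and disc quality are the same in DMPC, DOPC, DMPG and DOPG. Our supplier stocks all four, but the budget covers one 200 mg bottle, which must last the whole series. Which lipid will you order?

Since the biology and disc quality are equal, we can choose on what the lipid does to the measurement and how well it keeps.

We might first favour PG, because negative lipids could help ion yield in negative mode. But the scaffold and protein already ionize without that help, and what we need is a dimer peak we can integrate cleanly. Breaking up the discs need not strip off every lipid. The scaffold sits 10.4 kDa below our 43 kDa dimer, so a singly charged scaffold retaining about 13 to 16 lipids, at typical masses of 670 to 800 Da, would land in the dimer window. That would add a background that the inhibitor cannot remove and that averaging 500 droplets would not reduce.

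Our choice therefore turns on how many molecules of each lipid survive disruption while still attached. A heavier lipid reaches the window slightly sooner, but the difference between 13 and 16 is small, and a large difference in retention would outweigh it. Nothing we have been given predicts retention.

That information comes only from experiment, and the data we have to go on are still sparse. With oleoyl chains, PC and PG remain attached about equally, despite the extra bonds that PG can make. Changing to myristoyl chains hardly affects PC but roughly halves the PG left behind, from a spread of about twenty lipids to about ten. The reason has not been established. It leaves DMPG as the only one of our four whose spread falls short of the range that reaches the dimer.

Keeping quality raises no objection, because saturated chains resist oxidation in a bottle that is opened repeatedly. A reconstitution typically takes a few milligrams, so 200 mg should last.

We will order DMPG, trusting the ranking more than the exact counts. Before adding any inhibitor, we will run a blank of empty discs at 23 mJ and integrate around 43 kDa, to learn how much background our own instrument leaves there.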